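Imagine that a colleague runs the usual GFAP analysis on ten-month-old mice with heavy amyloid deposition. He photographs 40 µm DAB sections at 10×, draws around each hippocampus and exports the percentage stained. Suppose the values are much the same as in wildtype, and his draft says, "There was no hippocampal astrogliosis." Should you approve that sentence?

The sentence goes beyond his measurement. With heavy plaque loads, overall GFAP coverage can match or even undershoot wildtype while large clusters cover more tissue. He should reopen his masks, keep only objects of at least 1400 µm², and present this clustered coverage beside the total for each subregion. The pattern is not the same in every lab, so he needs to see which way each measure moves in his sections, and whether that survives changes of threshold and cutoff. Withhold approval until he has both measures.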